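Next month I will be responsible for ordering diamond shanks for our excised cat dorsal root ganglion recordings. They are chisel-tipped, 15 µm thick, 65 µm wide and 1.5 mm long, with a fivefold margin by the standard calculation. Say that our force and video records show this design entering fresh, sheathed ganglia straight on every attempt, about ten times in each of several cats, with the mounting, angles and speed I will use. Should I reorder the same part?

Records like these come from pushing the real shank against the real sheath, so they show directly whether it enters before it buckles. With only a severalfold pinned-tip margin or a phantom test to go on, I would choose something much stiffer, since thin shanks often fail on these ganglia. Here, though, the design enters consistently without bowing, across animals and under my own working conditions. That is the evidence needed to keep a thin shank. I will reorder the same part and run the recordings as planned.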